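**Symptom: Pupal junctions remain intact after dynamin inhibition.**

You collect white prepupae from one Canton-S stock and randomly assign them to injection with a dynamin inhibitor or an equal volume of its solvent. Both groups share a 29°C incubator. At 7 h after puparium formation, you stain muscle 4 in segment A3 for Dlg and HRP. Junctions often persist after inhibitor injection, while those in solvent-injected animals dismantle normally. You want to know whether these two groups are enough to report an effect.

Both groups come from the same wild-type stock, so neither carries a GAL4 driver. That matters because the genetic version of this experiment, using GAL4 and shibire-ts, can be badly confounded. Some driver stocks arrest dismantling by themselves, and a comparison with UAS-only animals then assigns that arrest to shibire. Your groups have no systematic genetic difference, and the solvent injection already covers wounding, solvent and temperature. The ordinary two-group comparison is right, and no extra crosses are needed.

**Procedure:**

1. Code the images so that the scorer cannot identify the treatment.
2. Record postsynaptic arrest wherever Dlg forms a continuous border around boutons and filopodia are absent.
3. Record presynaptic arrest wherever HRP reveals two or more distinct boutons that are still connected. Keep this outcome separate from the postsynaptic one.
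4. For each group and outcome, divide the number of arrested junctions by the number scored.
5. Subtract the solvent proportion from the inhibitor proportion.
6. Resample whole animals within each group, keeping their junctions together, and recalculate the difference a few thousand times. Use the 2.5th and 97.5th percentiles as a 95% confidence interval.
7. Compare survival and developmental landmarks between the groups, since a sick or generally delayed pupa may also retain its junctions.
8. Report both proportions, their difference, the interval, and the numbers of animals and junctions.

**Interpretation:** If the interval lies above zero and development is otherwise on schedule, conclude that the compound impairs dismantling at this time point. An injected compound reaches many tissues and may have other targets, so the result does not identify the responsible cell type or demonstrate engulfment.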